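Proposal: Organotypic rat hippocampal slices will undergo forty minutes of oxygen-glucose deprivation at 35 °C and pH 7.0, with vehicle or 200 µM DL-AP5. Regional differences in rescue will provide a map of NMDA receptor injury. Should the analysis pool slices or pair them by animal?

Review: Either analysis names a pathway from one compound's effect, and so silently includes any second action on the endpoint. An inhibitor of amyloid cluster formation on fibrils can likewise neutralise clusters made elsewhere, which are then misassigned.

Hippocampal neurons also carry the acid-sensing channel ASIC1a. I suspect that regions rich in it could show less rescue and be mapped as having little receptor injury.

Pair by animal, but revise the treatments. The racemate contains L-AP5, which potentiates ASIC1a at this pH, so use 50 µM D-AP5. Glutamate potentiates it too, and even clean blockers can increase glutamate and ASIC-dependent death in deprived cultures. Allocate each animal's slices to vehicle or D-AP5, with or without the ASIC1a inhibitor psalmotoxin-1 (100 ng/mL), and check whether inhibition uncovers rescue in apparently unprotected regions.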